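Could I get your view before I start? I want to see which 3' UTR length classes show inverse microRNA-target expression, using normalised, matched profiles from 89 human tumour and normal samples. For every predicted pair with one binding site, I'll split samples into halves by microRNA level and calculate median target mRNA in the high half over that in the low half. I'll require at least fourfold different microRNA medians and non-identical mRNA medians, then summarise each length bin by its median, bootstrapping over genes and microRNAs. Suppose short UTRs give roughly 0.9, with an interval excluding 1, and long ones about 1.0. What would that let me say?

The first thing I'd ask is whether splitting noisy samples and dividing medians could produce 0.9 by itself. You split on the microRNA and measure the mRNA separately, so if they are unrelated, the halves are interchangeable and a ratio is as likely to fall above 1 as below it. Noise could inflate a mean of ratios, but your median stays centred on 1. The filters preserve that symmetry: the fourfold rule never looks at the mRNA, and dropping identical medians removes ties without favouring a direction. None of this should create a 10% deficit.

Normalisation and sample composition deserve more thought, because the split can also sort samples by tissue or tumour status. If many microRNAs are lower in tumours while short-UTR genes are higher, you would get an inverse relationship without direct targeting. The flat long-UTR bin argues against a general scaling artefact, although it cannot exclude a difference specific to one gene class. Such a difference could plausibly contribute at the 10% level. It would leave the association real but limit what you could say about its cause. Pairing the same microRNAs with non-targets matched for length and expression would show how much depends on the predicted site.

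For the question you posed, the design is sound. You could say that, among single-site predicted pairs passing your filters, short-UTR targets typically have about 10% lower mRNA in microRNA-high samples, whereas long-UTR targets show no detectable shift. Bootstrap the short-versus-long contrast directly if you want to state that the classes differ. Describe the result as a modest inverse association consistent with repression, bearing in mind that a ratio of 1.0 does not exclude translational repression or a responsive minority among the long UTRs.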